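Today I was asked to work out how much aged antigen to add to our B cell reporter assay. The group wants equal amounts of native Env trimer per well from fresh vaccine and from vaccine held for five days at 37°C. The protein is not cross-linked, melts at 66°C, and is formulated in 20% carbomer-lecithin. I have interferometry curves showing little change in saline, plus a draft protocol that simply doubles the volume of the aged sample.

Doubling assumes that half survives. That would be plausible after a week in saponin complexes, but carbomer-lecithin can leave no detectable binding within three days, however good the melting temperature looks. I can't correct a volume for a retention of zero. Nor can I count on CD4-binding-site reporters responding, since that epitope goes along with the apex.

So I need a pilot first, sampled at 0, 2, 6, 12, 24, 48 and 72 hours. I'll read a quaternary antibody and one that binds both monomer and trimer, each as 100 × response / untreated starting response, within the linear range. I'll also record raw open-form binding and run native gels. Late samples get minimal dilution and an adjuvant blank.

I'll calculate volumes only for times with quantifiable signal. If the group must have day-five material, I'll propose saponin or glutaraldehyde-fixed trimer and repeat the course. Few trimers have been characterized this way, so ours could differ, but I won't book the cells until I know.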